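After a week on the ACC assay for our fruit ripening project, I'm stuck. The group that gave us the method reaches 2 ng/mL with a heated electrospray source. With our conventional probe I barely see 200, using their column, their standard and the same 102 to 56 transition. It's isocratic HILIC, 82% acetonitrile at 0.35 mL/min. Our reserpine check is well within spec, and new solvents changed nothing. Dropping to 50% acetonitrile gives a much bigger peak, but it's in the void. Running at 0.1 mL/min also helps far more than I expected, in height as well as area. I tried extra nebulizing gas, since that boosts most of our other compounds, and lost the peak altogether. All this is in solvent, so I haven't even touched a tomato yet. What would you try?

My best bet is that ACC is leaving your cooler source as its acetonitrile adduct, m/z 143, so little arrives at 102. More acetonitrile, faster flow and extra nebulizing gas can all favor it.

To check, inject about 1 µg/mL ACC through the column at 0.35 mL/min and scan m/z 50 to 250 against a blank, increasing the concentration if needed.

- Ions at 143 or 184 indicate acetonitrile adducts. Raise drying gas flow, desolvation temperature (25 °C steps), then cone or declustering voltage. If 143 still dominates, make it your precursor. Try 143 to 56, more selective than solvent loss to 102, and reoptimize collision energy.
- If all ACC ions are weak, suspect poor desolvation or spray position. Add heat, reduce nebulizing gas, and readjust probe position and spray voltage.
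- A strong 56 means fragmentation in the source, so lower the cone voltage.

Reserpine can pass despite any of these.

Adduct yield varies, so fix the source settings and calibrate against deuterated ACC's adduct. Keep whichever precursor gives better low-level accuracy and precision in extract.

If you stay with 102, reduce nebulizing gas, run at 0.1 mL/min and try teeing in 0.1% aqueous formic acid after the column at 0.065 mL/min. That preserves retention while delivering about 50% acetonitrile, though the added flow may offset the gain.

My fallback would be AQC (AccQ-Tag) derivatization and C18, which gives a heavier, better behaved ion. You may not need 2 ng/mL for ripening fruit, though green fruit contains much less ACC, so try both extracts early with deuterated ACC as internal standard.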